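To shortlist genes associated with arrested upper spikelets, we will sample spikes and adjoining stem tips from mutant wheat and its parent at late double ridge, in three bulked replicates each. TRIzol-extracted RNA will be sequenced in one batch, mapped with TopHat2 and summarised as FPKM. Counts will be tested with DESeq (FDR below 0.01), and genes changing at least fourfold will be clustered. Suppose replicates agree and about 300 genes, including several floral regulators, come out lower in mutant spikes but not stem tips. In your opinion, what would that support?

The comparison uses a mutant and its own parent at the same stage, with replication and stringent cutoffs. Could sequencing, mapping or normalisation bias nevertheless produce the pattern? To do so, it would have to depress particular genes at least fourfold, consistently, in mutant spikes alone.

Length and GC biases act on the same gene similarly in both genotypes, and all libraries are sequenced in one batch. TopHat2 can misassign reads among wheat homoeologues, but the two lines share nearly all their sequence, so this mostly blurs which copy changed. A mapping failure caused by a mutant sequence difference would also appear in stem tips wherever the gene is expressed there. FPKM is sensitive to library composition, but the testing uses counts, and DESeq's median-based normalisation is barely moved by 300 genes among tens of thousands. These biases are too small, or too evenly shared, to explain the result.

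The finding would support a real reduction in the abundance of these transcripts in mutant spikes at late double ridge, with no corresponding change detected in the adjoining stem. The floral regulators among them fit an impaired spikelet and floral development programme. The roughly 300 genes are therefore a sound shortlist of genes associated with upper spikelet arrest, as intended, and those regulators are the natural first candidates for functional follow-up.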